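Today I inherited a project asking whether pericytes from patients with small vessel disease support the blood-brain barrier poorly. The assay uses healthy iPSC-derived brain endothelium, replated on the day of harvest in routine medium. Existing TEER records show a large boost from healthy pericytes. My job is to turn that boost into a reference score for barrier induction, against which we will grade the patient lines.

Each reading reflects how well dissociated cells rebuilt a sheet, plus anything pericytes contributed afterward. Without ROCK inhibition, even fresh cells may deliver only half their resistance, and pericytes close that gap. My score could therefore be grading recovery from handling.

I will plate with 10 µM Y-27632, withdraw it at 24 hours, and then start co-culture. Since this behavior may vary by donor, I will compare treated and untreated endothelium, each with and without healthy pericytes. Only a boost beyond stable, treated monocultures can anchor an induction score.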